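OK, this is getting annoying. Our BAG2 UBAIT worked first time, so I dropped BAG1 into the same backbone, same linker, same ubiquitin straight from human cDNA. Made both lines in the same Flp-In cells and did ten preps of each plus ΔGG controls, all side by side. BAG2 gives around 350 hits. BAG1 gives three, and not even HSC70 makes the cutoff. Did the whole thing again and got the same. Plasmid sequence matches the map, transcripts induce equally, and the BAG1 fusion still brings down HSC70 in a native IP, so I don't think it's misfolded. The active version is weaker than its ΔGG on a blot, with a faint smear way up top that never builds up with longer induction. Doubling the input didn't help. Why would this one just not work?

My best bet is the wild-type ubiquitin. Its lysine 48 can seed chains that send the bait and its trapped partners to the proteasome. One bait can tolerate this while a relative loses nearly every hit, and BAG1, unlike BAG2, has a proteasome-binding ubiquitin-like (UBL) domain. That fits the weak active signal and a smear that never accumulates.

For the next preps, rebuild active and ΔGG constructs with K48R ubiquitin, and check conjugates by blot first. If you're comparing baits, remake BAG2 too, so ubiquitin differences don't look like specificity.

Degradation isn't proven, so meanwhile treat active and ΔGG cells with 10 µM MG132 or DMSO for 4 hours, then blot whole-cell SDS lysates. Selective recovery of active conjugates would support it. Longer treatment depletes free ubiquitin and induces chaperones.

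If K48R isn't enough, try lysine-free ubiquitin. If turnover continues, mutate or delete the UBL, accepting that you may lose UBL-dependent partners. Brief MG132 before harvest is the fallback using your existing lines.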